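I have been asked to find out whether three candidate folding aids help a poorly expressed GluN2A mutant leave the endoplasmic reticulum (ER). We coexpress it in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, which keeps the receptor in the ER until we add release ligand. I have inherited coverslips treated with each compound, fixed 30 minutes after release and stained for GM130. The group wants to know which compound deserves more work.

A quick score of Golgi overlap could make me discard a compound that works. Even wild-type GluN1/GluN2A can reach the surface within an hour without detectably building up in the GM130 compartment, so a full rescue might look just like retention. I need fresh cells, and I need to measure surface delivery at 60 minutes.

1. I will keep the ARIAD module and extracellular mNeonGreen on GluN1-1a, since tagged GluN2A can leak out without ligand. I will cotransfect it with untagged wild-type or mutant GluN2A at 1:2.
2. About 24 hours later, I will add 1 µM release ligand for 60 minutes. Every compound and vehicle group gets an unreleased partner.
3. I will fix for seven minutes in 4% paraformaldehyde, stain with anti-mNeonGreen and a far-red secondary, and refix. I must leave out detergent, or the antibody will also find ER receptors.
4. For each whole cell, I will divide background-subtracted surface staining by native mNeonGreen, then normalize to released wild type in vehicle. I want at least 50 cells per condition across independent transfections.
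5. I will analyze log values with variant and ligand as factors, adding compound as a third.

First, though, I should confirm the timing by staining wild type at 0, 30, 60 and 120 minutes. Unreleased cells and released GluN1-1a alone should be essentially blank. A similar mutant deficit at steady state would support an early defect. A compound could also raise surface signal by slowing internalization, so any hit needs an antibody-uptake assay.

Evidence for the flat Golgi curve is thin, and other labs' results are mixed. I will check our own wild type by dividing mean receptor intensity inside the GM130 mask by that outside, with GluN1/GluN3A at 0 and 30 minutes alongside. If that control rises while ours stays flat yet reaches the surface, I will rank the compounds by surface delivery.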